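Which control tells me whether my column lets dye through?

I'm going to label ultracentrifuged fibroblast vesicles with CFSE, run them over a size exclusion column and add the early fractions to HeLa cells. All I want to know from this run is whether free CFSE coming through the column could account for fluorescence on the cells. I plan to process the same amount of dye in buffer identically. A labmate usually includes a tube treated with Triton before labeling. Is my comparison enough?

Yes, your dye-only sample is the right test. It measures carryover directly and does not depend on lysing anything.

Your labmate's tube becomes an issue when someone treats it as a vesicle-free blank to argue that puncta are vesicles. Ultracentrifuged 231-Br material briefly treated with 1% Triton before CFSE and size exclusion still lights up cells much as untreated material does, even with a dim dye control. For that purpose, you would have to verify that the labeled particles had disappeared. You are asking only about free dye, so that verification has no bearing on your answer.

Match the CFSE concentration, incubation time, temperature and column loading volume. Use fresh, equivalent columns and collect the same fractions. Add equal volumes to replicate wells, include buffer-only wells for autofluorescence, and keep the microscope settings fixed.

If dye alone sits near buffer while your sample is well above it, carryover does not explain the fluorescence. If dye alone is bright, improve the cleanup. Go ahead with the comparison you planned.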